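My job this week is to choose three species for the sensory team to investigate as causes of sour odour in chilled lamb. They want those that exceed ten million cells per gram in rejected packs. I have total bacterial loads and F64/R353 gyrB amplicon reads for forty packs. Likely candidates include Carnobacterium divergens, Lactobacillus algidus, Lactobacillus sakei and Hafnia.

First I must add each species' parE reads to its gyrB reads. These primers amplify both paralogues, and parE provides around 70–95% of Carnobacterium reads and 80% of L. algidus reads. Using gyrB alone could push both below the threshold while promoting L. sakei and Hafnia.

I will assign against both genes and estimate each load as total load × (species gyrB + parE reads) / (all gyrB + parE reads). Summing does not generally inflate them, so I won't halve anything. These estimates are rough, so borderline candidates get species-specific qPCR.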